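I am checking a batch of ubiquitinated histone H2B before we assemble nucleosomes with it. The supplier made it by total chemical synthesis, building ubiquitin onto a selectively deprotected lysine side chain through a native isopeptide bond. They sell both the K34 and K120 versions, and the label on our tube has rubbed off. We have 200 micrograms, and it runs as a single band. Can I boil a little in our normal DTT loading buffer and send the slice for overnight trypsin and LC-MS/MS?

Yes, your normal preparation is suitable. Handling becomes a concern when ubiquitin is attached through a cysteine thioester, which DTT cleaves, or a serine or threonine ester, which heat and long alkaline incubations can deplete. Your material was built with an isopeptide bond. That is an amide, and it readily withstands all of those steps.

Boil a couple of micrograms, run the gel and have the band digested overnight. If the facility alkylates, ask for chloroacetamide, as is customary in ubiquitin mapping, because iodoacetamide is more prone to adding a mass identical to diglycine.

Search against H2B and ubiquitin with a variable 114.0429 Da on lysine. Allow at least three missed cleavages, since trypsin generally skips the modified lysine and histones are rich in basic residues. Look for an accurate precursor and fragments that place the addition on K34 or K120. The region around K34 gives very short peptides, so identify the batch from a positive match. Once you have one, relabel the tube and assemble your nucleosomes.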